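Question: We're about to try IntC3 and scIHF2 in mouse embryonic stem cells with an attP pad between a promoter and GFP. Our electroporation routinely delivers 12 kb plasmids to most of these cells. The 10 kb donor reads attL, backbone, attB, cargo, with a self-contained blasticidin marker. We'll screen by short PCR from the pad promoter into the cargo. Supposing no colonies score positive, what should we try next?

Best answer: Most people would blame delivery, but you already get larger plasmids in. I would look at the mismatch between a reaction with several possible products and a test that recognises just one junction. A blank in such a test can mean that the reaction took another path. Your primers need the cargo close to the promoter, so an insertion through attL, with the backbone in between, would look like evidence that the integrase fails in mouse cells.

In human cells, limited evidence shows IntC3 choosing attL over attB as the partner for genomic attP, with the backbone retained. The reason is unknown, so in your cells this is only a suspicion. Test it on the same colonies before electroporating again. Redraw the donor opened at attL, giving promoter, attP, backbone, attB, cargo, attL, GFP. If that is right, promoter–backbone and cargo end–GFP PCRs should both amplify. Map and screen the attB and backbone-free products too, and settle the route by sequencing both junctions from subclones.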